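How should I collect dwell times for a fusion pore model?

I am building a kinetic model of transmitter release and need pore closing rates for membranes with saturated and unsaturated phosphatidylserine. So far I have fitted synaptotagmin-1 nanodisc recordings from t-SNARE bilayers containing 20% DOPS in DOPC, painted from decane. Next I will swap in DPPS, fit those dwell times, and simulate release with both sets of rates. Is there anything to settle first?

**Best answer:** Settle how the DPPS reaches the membrane. It barely dissolves in decane, so your simulation could inherit rates from a bilayer with much less DPPS than its label says. Chloroform premixing is no dependable cure, and DOPS rates cannot represent saturated chains.

Suspend your lipids in water at 30 mM. Mix 5 µL with 1 µL of t-SNARE liposomes, spot it on the aperture, and dry the cup horizontally under vacuum for an hour. Mount it immediately and add trans buffer. Push on the cup's top until buffer clears the hole, fill cis, then close the hole with a brush carrying only decane. Rinse cis and wait for bilayer capacitance and a quiet trace before adding nanodiscs.

Redo your DOPS recordings this way too, or your rates will confound preparation with saturation.

Before fitting, try 0.5 mM free calcium. It should greatly prolong synaptotagmin-1 openings in DOPS but not DPPS, while synaptotagmin-7 should still respond in DPPS. This is indirect evidence, so describe the model's 20% DPPS as nominal.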